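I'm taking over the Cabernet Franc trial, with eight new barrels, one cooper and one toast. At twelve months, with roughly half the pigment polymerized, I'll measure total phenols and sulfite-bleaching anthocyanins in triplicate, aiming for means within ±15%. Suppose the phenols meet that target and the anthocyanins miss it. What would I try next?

I'd start with how the failing number is made: it comes from two readings that partly cancel. The more completely any two readings cancel, the more their ordinary ups and downs dominate what survives.

Mine are acid color and scaled sulfite-resistant color, brought close by a year's polymerization. That probably underlies the 30–50% coefficient of variation (CV) this assay can show across matched barrels, about tenfold that of phenols. At 37%, eight barrels give ±31%, and I'd need around 26. I could wrongly blame the cooper, or write off anthocyanins altogether.

My next move, then, would be to rerun the same eight samples by HPLC or the pH-differential assay, since extra bleaching replicates would barely help. Those methods can give 3–10% in other wines, though the reason remains open. At 10%, five barrels suffice, so my eight would do. Only if the CV stayed high would I budget for more barrels or report the wider interval.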